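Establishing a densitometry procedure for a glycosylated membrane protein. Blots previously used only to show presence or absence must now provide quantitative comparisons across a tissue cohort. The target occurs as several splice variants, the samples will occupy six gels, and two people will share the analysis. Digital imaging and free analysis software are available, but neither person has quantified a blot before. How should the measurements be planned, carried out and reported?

Measure background-subtracted band intensity within a validated linear range, normalise it to total protein, and express it relative to a pooled reference on every gel. First establish which bands are the target, using knockout material or a second antibody. Glycoforms and splice variants can overlap, so compare samples with and without PNGase F, remembering that O-linked sugars remain. Quantify variants separately only if they are resolved and identified. Otherwise, measure the whole region as total target.

Make enough pooled lysate for the entire study and freeze single-use aliquots. Run a twofold series from about 2.5 to 40 µg, and choose a load in the middle of the range where both target and total protein respond proportionally. Compare heating at 70 °C for 10 minutes with 37 °C for 30 minutes, since boiling aggregates many membrane proteins.

Balance groups across the six gels, randomise lane positions, and include two reference lanes per gel. Keep antibody lots, transfer and incubation conditions constant. Image a total protein stain before blocking, then save unsaturated 16-bit TIFFs of the target. Repeat the set independently if material allows.

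In Fiji, use a fixed rectangle covering the defined molecular weight range, and subtract background from an adjacent clear area of equal size. Divide by that lane's total protein signal, then by the mean normalised reference value for that gel. Write down box placement and exclusion rules beforehand. Both analysts should measure one pilot blot independently, aiming to agree within about 10%, then work on coded images, each handling whole gels.

Average technical repeats so that each individual counts once, and analyse log ratios with gel as a blocking factor. Report individual points, effect sizes with confidence intervals, antibody validation, linear range, normalisation, exclusions and agreement between analysts. Include uncropped blots with the measured regions marked.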